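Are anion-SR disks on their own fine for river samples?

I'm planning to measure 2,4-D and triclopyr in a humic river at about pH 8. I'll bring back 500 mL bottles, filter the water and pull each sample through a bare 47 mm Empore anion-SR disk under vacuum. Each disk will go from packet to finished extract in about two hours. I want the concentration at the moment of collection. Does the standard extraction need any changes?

Your bare disks are fine for this. The time to worry is during passive sampling, when a disk sits in river water for days. After about a week, uncovered ones can start to weaken, although this is known only informally and from the lab. For that work, a 0.2 µm polyethersulphone cover is the default. Your disks are wet for two hours, so you need neither a cover nor a durability trial.

Follow the normal extraction:

1. Keep the bottles cold and dark, and extract within your method's holding time.
2. Filter each sample so that particles won't clog the disk. Record the volume and add your surrogate standard.
3. Seat a fresh disk on the manifold and condition it with the supplier's recommended sequence. Leave a little liquid above it so that it stays wet before loading.
4. Draw the sample through at your method's flow rate. Both herbicides are anions at pH 8, as this sorbent requires, so don't borrow the acidification step from a C18 procedure.
5. Rinse with reagent water and draw air through to remove the remaining moisture.
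6. Elute with the eluent your method specifies, letting each portion soak in before applying vacuum. Bring the extract to a known volume and analyse it.
7. Multiply the extract concentration by the extract volume, then divide by the sample volume to get the river concentration.

Include a reagent blank, a duplicate and a spiked river sample in each batch. Use your actual river water for the spike, since dissolved organic matter and inorganic anions can compete for exchange sites. Percentage recovery is 100 times the difference between the spiked and unspiked concentrations, divided by the concentration added.

Go ahead with uncovered disks, and accept each batch that passes those routine checks.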